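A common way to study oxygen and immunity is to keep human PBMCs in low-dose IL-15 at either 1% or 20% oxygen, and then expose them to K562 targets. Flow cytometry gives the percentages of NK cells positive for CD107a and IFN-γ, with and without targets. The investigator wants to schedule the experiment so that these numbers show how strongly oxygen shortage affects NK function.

Challenge whole PBMCs on day 3 for flow, and reserve day 7 for killing or proliferation. The measured effect is H/N, the background-subtracted hypoxic response over the normoxic one, so it rises whenever N falls. Normoxic cells divide and lose cytokine output, whereas hypoxic cells scarcely divide. This probably explains why IFN-γ ratios move from below 1 on day 3 to above 1 on day 7. CD107a also equalizes, for less certain reasons, yet killing stays impaired. NK enrichment can hide even the early deficit. Evidence is limited, so pilot both days.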